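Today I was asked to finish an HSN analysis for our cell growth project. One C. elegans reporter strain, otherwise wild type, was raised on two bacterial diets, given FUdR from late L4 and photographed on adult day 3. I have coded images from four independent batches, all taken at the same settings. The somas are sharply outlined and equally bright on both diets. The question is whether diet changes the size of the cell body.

Outlining the somas seems the natural approach. Is there any reason to distrust it? Soma size misleads when it stands in for damage across genotypes that alter the cell's appearance by themselves. A ptl-1 deletion, for example, makes HSNs look larger and dimmer without increasing bagging. If I were testing its rescue of APOE4, I would score proximal axon path and check that against egg-laying failure.

Here I have a single genotype, and size itself is the quantity we want. Brightness matches too, so one outlining rule should treat both groups alike. I can simply measure area.

I'll take one HSN per animal, choose the plane where its soma is largest, apply the same boundary rule throughout and convert pixels to square micrometers. The files will stay coded until I finish. Then I'll average each diet within each batch, run a paired comparison across the four batches and report the difference with its confidence interval. That gives the effect of diet on soma area, which is what I was asked for.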